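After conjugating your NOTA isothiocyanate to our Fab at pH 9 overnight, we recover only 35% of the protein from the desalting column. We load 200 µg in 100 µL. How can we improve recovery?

The likeliest loss is on the column, since 100 µL is too small a load for a large gravity column such as a PD-10. I'd switch to a 0.5 mL spin desalting column with a 7 kDa cutoff, which suits that volume and typically returns 80% or more. The other main possibility is that the Fab precipitates overnight.

To tell them apart, run untreated Fab through your present column, and centrifuge a finished reaction at 14,000 g for five minutes. Poor recovery of untreated Fab implicates the column, while a pellet or protein missing from the supernatant implicates the reaction. Use Bradford or a gel against Fab standards, because the chelator absorbs at 280 nm and can inflate your input reading.

For the next attempt:

1. Exchange the Fab into metal-free 0.1 M bicarbonate at pH 8.5 to 9, keeping it near 2 mg/mL in a low-binding tube. If its pI is near that pH, include 150 mM NaCl to help solubility.
2. Add a five- to tenfold molar excess of freshly dissolved chelator, or 20 to 40 nmol for your 4 nmol of Fab. Mix promptly and keep DMSO below 5%.
3. React for one to two hours at 37 °C, or at room temperature for a fragile Fab, to limit overmodification and aggregation.
4. Equilibrate the column three times with metal-free 0.25 M ammonium acetate at about pH 6. Load onto the center of the bed, add the recommended buffer stacker, and spin as directed, usually at 1,500 g for two minutes.

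If recovery stays low, use a prerinsed 10 kDa centrifugal filter for four or five washes, keeping at least 50 µL each time. This also removes free NOTA more thoroughly, which helps radiolabeling. Check the product by SEC and intact mass, aiming for one to two chelators per Fab. If you kept the later column fractions, assay them, as your missing protein may be there.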